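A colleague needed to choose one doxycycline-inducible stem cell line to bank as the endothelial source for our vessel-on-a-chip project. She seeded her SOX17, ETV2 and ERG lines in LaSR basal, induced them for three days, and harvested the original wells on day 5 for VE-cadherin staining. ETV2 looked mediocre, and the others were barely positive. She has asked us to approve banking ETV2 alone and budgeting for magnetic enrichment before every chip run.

Both decisions should wait, because unpassaged wells in one medium can understate a factor. She should induce every line in LaSR basal, mTeSR and plain DMEM/F12, each with and without day 2 replating. For replating, use Accutase and seed about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and continued doxycycline. This alone can lift SOX17 from a few percent VE-cadherin-positive to nearly half, though lines differ. Plain DMEM/F12 can take unpassaged ETV2 cultures from roughly a third converted to nearly all, which might make enrichment unnecessary.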